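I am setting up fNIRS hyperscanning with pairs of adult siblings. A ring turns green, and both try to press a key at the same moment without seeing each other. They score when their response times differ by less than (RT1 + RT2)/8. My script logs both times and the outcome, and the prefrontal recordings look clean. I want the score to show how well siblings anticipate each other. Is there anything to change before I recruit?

Change the scoring, because siblings can win by ignoring each other and reacting as fast as possible. Speeded reactions are naturally similar. Independent players averaging 300 ms, with a standard deviation of 40 ms, would pass your rule about four times in five. Omitting speed from the instructions leaves that shortcut open, so make fast responding costly.

1. Measure each response time (RT) in seconds from the moment the ring turns green.
2. For each RT below 1.6 s, compute A = (exp(RT) − 1)/2.5. Otherwise, use A = RT. The pieces nearly meet, so nobody feels a cutoff.
3. Award the point when |RT1 − RT2| < (A1 + A2)/8. At 0.3 s, this cuts the margin from 75 to 35 ms. Keep the gap in raw times, since compressing it too would cancel the penalty.
4. Allow, for example, 5 s of planning and a 6 s timeout. Penalize premature and missing presses.
5. Say, "Press at the same moment as your partner. Before each round, consider how quickly you will respond. The task is harder if you respond fast." Keep the formula and breakpoint to yourself.

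Racers may still win nearly half their rounds. Pilot with some pairs racing and others coordinating, and if racing wins as often, tighten the fast margins while keeping the curve nearly continuous.

Slow presses still earn generous margins, so inspect RT distributions and raw gaps, and expect performance to change across runs. Rescore people who never played together, whom real partners should beat. Subtract those artificial pairs' coherence to reduce shared task effects. Because longer trials shift the task frequency, choose your band from the spectrum averaged over all conditions.

Support is thin and results across labs are mixed, so let your pilot decide. The penalty has not been shown to raise coherence. For an exact replication, keep your rule and report how often pairs raced.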